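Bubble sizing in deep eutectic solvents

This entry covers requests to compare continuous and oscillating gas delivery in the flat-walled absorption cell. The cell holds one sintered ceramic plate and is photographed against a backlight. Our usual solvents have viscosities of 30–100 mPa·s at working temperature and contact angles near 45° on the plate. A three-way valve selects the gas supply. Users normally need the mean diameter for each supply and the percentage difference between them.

A contact angle near 45° in a solvent this thick means that liquid can enter the plate easily and leave slowly. Oscillation appears to drive it into the pores, after which continuous flow may give bubbles about a third smaller than before. This can persist for half an hour or until the plate is dried. **Complete every continuous baseline before turning the valve to oscillation.** Switching back and forth shrinks the control bubbles and can hide around half the difference.

1. Fit a clean, dry plate and set up on continuous gas. Isolate the cell while tuning the oscillator, because conditioning the plate with pulses spoils the baseline too.
2. Wait for a stable size, then photograph all baselines over a span similar to the planned oscillating session. This gives the number-mean diameter S and its drift.
3. Select oscillation and match mean flow at the cell outlet, since flow itself affects size. After stabilization, take all images for the number-mean diameter O.
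4. If time permits, resume continuous gas and sample for an hour or more to obtain P. File these images separately by minutes since switching. They describe an altered plate, so never merge them with S or correct drift with them.
5. Calculate the reduction as 1 − O/S and the carryover as 1 − P/S. Confirm that S − O is clearly larger than projected drift, because a fixed order does not cancel drift.
6. Superimpose the histograms. Carryover often looks like both earlier distributions combined. Declare recovery only when mean and distribution fall within baseline scatter, as an altered plate can also read steadily.
7. Before an independent repeat, drain, wash and dry both cell and plate, and verify the original baseline. Images from one fill are repeated measurements of one run.
8. Add a continuous-only run when solvent allows. The supporting evidence is narrow, and elapsed time or sealing may contribute. Viscosity alone does not predict carryover, so interleave only after demonstrating that it is negligible in your system.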